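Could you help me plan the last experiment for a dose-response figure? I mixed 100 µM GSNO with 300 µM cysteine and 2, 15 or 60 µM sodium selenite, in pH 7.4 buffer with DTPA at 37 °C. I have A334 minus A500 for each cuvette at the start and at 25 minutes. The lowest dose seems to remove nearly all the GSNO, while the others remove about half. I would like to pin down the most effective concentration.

Your higher doses probably finished within minutes. Secondary products then restore absorbance that survives the A500 correction, making complete decomposition look partial. Set those percentages aside.

Repeat each dose, scanning 250–600 nm every 30 seconds for half an hour. Find the minimum of A = A334 − A500, note its time, and calculate (A_start − A_min)/A_start. Wherever the trace rebounds, call this a lower bound and check that the 334 nm band has vanished. Rank doses by the half-time of the fall, because all three may reach completion.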